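Keeping one fraction of a sample is risky whenever the thing being measured can travel in another. Totals then read low, and whatever remains looks more important than it is.

Biochemists locate binding sites by labelling a membrane complex, cutting it with a protease and spinning it through a gradient. The complex may sediment normally while a heavily labelled piece stays near the top, possibly loosened by detergent. Analysing only the main peak undercounts that region.

Plant scientists seeking microbial proteins in leaf vesicles may discard a medium-speed pellet on their way to a high-speed one. Yet the earlier pellet can yield most of the signal, probably because the coat protein used to capture vesicles persists on larger compartments. In both cases the expected fraction looks convincing enough to end the search.

**Exercise**

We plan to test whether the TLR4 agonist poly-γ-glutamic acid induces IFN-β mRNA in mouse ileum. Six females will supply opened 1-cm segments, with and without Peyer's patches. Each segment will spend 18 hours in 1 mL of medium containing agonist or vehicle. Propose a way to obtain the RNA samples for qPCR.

**Solution**

Harvesting selects a fraction even without a centrifuge, since forceps recover only what holds together. The segment corresponds to the main peak or fast pellet, and the medium to the neglected fractions. Overnight, villi detach into it. They can carry all the detectable induction, so sampling only the wall could make the agonist seem inactive.

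Pair treatments within each mouse and patch status, because limited evidence indicates stronger responses in villi from patch-bearing segments. On ice, combine each well's medium with gentle cold PBS rinses of segment and well. Start with 500 × g for five minutes at 4 °C, and check a pilot pellet microscopically. Lyse the villi immediately, homogenise the wall separately, and calculate a fold change for each.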